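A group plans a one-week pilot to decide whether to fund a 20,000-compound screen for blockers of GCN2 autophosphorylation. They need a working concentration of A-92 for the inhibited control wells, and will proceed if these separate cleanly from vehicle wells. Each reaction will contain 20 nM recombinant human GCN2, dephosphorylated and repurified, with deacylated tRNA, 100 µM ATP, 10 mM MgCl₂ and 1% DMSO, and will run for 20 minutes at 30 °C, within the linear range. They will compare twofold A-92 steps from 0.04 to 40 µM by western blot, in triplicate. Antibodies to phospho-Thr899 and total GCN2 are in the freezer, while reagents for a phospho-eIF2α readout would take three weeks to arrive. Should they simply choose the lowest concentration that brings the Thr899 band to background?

My first question is whether Thr899 is an adequate readout. It would be indirect if the aim were to block eIF2α phosphorylation, but the screen is for blockers of autophosphorylation, and Thr899 is an autophosphorylation site. Waiting three weeks would buy a less direct measurement.

Phosphate already on the enzyme could leave a band that no inhibitor removes, but this GCN2 has been dephosphorylated. Leftover phosphatase could mimic inhibition, but the protein has been repurified, and any trace would be in the vehicle wells too. The reaction is in its linear range, so saturation shouldn't hide partial inhibition.

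Could A-92 do anything besides inhibit? Some ATP-competitive compounds activate GCN2 at partial occupancy, with one bound subunit stimulating its partner. That might put a hump in the low end of the curve. But the enzyme is already stimulated by tRNA, and a concentration that increased autophosphorylation could never be chosen by a rule that requires the band to vanish. The twofold series would simply display it.

ATP competes with the inhibitor, and magnesium and tRNA affect enzyme activity, but the titration is done under the same conditions as the control wells, so those effects are built into the result. DMSO is 1% throughout. The 20 nM enzyme could deplete inhibitor appreciably only at the bottom of a series that extends a thousandfold higher. Loss of protein to plastic or precipitation could weaken the band, but the total GCN2 blot would show that. Activity against other kinases hardly matters in a purified reaction whose control only needs to turn the signal off.

None of this undermines the plan. The triplicates will show whether suppression is reproducible, and the higher steps will show whether it holds.

So yes, I would use the antibodies in the freezer and choose the lowest A-92 concentration that brings phospho-Thr899, relative to total GCN2, to background in all three replicates. I'm confident that this is a sound way to set the inhibited control and judge its separation from vehicle within the week.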